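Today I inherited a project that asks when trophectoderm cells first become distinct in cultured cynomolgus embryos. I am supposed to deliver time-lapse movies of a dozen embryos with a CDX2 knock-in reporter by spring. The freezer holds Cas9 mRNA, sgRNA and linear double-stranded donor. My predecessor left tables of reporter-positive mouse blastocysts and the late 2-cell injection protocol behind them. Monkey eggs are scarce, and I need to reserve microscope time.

My movies depend on getting positive embryos, and that mouse schedule would probably cost me many. Cynomolgus knock-in drops sharply after first cleavage, and moving toward genome activation at four cells lowers it further. I will therefore inject at the two-pronuclear stage. I will also damp competing end joining with CasRx mRNA at 100 ng/µl plus three POLQ guides at 50 ng/µl each. Since this guidance covers few loci, I will split three collections between POLQ and control guides, then book imaging from my own positive blastocysts per injected embryo.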